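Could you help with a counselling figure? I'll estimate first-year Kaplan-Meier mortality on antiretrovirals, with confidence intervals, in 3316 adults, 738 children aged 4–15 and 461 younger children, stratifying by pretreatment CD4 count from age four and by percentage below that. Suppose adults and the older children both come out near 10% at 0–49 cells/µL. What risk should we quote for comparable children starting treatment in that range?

One thing to consider is the switch to absolute CD4 counts at four, since five is the more usual boundary. Younger children naturally have higher counts, so the same number can mean worse immunodeficiency in a four-year-old than in an adult. However, fewer than 50 cells/µL is profound depletion at either age, and four-year-olds are probably a small part of this stratum. Even if they made up a tenth of it and had twice the others' risk, removing them would only move 10% to about 9%. That would not change your counselling.

Precision matters more, because only some of the 738 children will fall in this range. As a rough illustration, 100 to 150 children would give 10 to 15 deaths and a 95% interval of around 6% to 17%. The adult result is reassuringly consistent, but you should use the children's own interval.

For comparable children aged 4–15 starting at 0–49 cells/µL, I would quote about a 10% risk of death in the first year, with that interval. For families, you could say, "Of ten children starting treatment with a count this low, about nine are alive a year later, and about one dies." The figure applies to children receiving similar treatment and follow-up. For those under four, use your separate estimates by CD4 percentage.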